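A standard test tends to reward whatever most resembles the thing it was designed for. Laboratories seeking new RNA-making enzymes often borrow the mildly alkaline buffer of an established one. Candidates that prefer slight acidity then yield little and get dropped. Their scores reflect distance from their preferred conditions as well as ability.

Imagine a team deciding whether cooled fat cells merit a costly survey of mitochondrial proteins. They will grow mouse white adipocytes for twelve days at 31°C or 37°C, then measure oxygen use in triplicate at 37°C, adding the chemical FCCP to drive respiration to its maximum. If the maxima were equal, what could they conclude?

Here too, unlike candidates face conditions familiar to just one, inviting an underestimate of the other. The warm instrument is the borrowed buffer, and a worthwhile survey could be cancelled.

Cool-adapted adipocytes have a higher maximum that is apparent at 31°C but can disappear at 37°C. Why is unknown. Their resting rate is about 2.5 times that of controls either way, so the warm trace misleadingly suggests that adaptation has eaten into their reserve without adding capacity. The team should report any resting increase, leave capacity and reserve undecided, and measure both groups side by side at 31°C, correcting for DNA content, before deciding on the survey.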